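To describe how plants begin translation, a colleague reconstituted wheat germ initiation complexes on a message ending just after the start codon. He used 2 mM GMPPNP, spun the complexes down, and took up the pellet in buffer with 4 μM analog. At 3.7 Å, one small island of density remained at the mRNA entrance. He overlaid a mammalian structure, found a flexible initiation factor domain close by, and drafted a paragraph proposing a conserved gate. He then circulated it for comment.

The gate proposal is premature, because the first candidate to test is GMPPNP. The shortened message leaves the entrance unoccupied, and the residues that normally grip RNA there can also hold a free nucleotide. An overlay will never suggest a ligand that the other structure lacks.

He should rebuild his candidate list from the highest concentration of each reagent, which puts GMPPNP at 2 mM. Pellets retain liquid, so the final concentration is about the buffer value plus the carried-over volume fraction times the assembly value. Even 1% would raise 4 μM to 24 μM. Calculating occupancy as C/(C + Kd) cannot eliminate the analog when neither affinity nor equilibrium is established.

After marking which sites the message leaves bare, he should compare the island with a well-resolved ribosomal nucleotide. The choice is between roughly 0.5 kDa for the analog and roughly 8 kDa, with visible secondary structure, for a 70-residue domain. Density of domain size, or density continuous with a chain, would send him to protein or RNA first.

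For a detached island of nucleotide size, he should dock GMPPNP, whether or not eIF2 already contains it. The base should lie flat on a stacking partner, with the phosphates near positive side chains or magnesium. Competing additives and ions come next, each refined in one half-map and judged in the other.

He should also establish whether wheat conserves the mammalian domain at all, and inspect related maps at equal resolution. A stray nucleotide should appear only where it was supplied and the entrance is free. This behavior rests on slight evidence, so an assembly lacking or replacing the analog would be the best check.

Given a sound fit, the paragraph should say that the density is consistent with GMPPNP, probably acquired during assembly at 2 mM, and should drop the gate. Given an unclear fit, the island should stay unassigned.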